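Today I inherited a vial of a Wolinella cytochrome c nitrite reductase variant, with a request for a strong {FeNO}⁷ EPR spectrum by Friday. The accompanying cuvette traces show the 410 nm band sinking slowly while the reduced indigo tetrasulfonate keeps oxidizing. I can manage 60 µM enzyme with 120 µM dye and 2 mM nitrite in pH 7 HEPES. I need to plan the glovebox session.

Above all, I must add excess NO donor once reduction is under way. That continuing dye oxidation suggests that NO keeps leaving and the enzyme keeps spending electrons to replace it. My two equivalents won't last, and I could end up with only a third to a half of the possible signal. Free NO will hold the equilibrium on the bound side.

I'll make 20 mM DEANO (diethylamine NONOate) in degassed NaOH, keeping the pH at least 11. After the enzyme has had 30 minutes with dye and nitrite, I'll add it to 1.8 mM and record the dilution.

Then the tube stays capped for an hour before I freeze it anaerobically. The sluggish Soret change probably reflects the proximal ligand coming off and dragging reduction forward, so extra dye is unlikely to hurry it.

I can't assume that schedule suits this protein. I'll try the same ratios at 10 µM first, watching for 375–380 nm to level off. Finally, I'll count spins against Cu-EDTA near 100 K at nonsaturating power, hoping for about one per enzyme.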